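A slug shuttles inside a frozen vial, smashing dried root. I read that running this magnetic mill at its fastest can give coarser powder than a medium rate, possibly because each stroke is cut short. Grinding for longer does not repair the loss.

I also read about yeast in which a receptor sends a tagged protein for destruction. Making a great deal of receptor can spare more of the protein, perhaps because target and destroying machinery end up on different receptors. The explanations are unrelated, but both systems have a best setting below their maximum.

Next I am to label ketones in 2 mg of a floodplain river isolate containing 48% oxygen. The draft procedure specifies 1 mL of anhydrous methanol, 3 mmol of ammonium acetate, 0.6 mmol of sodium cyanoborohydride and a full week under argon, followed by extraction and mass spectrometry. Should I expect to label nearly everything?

This draft also turns the drive right up without testing lower, which is how a peak gets missed. My sample holds 0.06 mmol of oxygen, making the dose 50 and 10 equivalents. That is my racing mill or surplus receptor, and I would probably mistake unlabelled molecules for ketone-free ones.

Amination of river material crests near 10 and 2 equivalents, although the evidence is from one source and the cause is unknown. I should expect about half the attainable nitrogen-containing signal, and the week will not close that gap. I will use 0.6 mmol of ammonium acetate, then 0.12 mmol of hydride after 30 minutes, with fivefold lower and higher doses to locate the maximum in that signal and in extracted nitrogen. At that dose I will keep the week, which should bring conversion to about half, and accept recovering only around three fifths of the carbon.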